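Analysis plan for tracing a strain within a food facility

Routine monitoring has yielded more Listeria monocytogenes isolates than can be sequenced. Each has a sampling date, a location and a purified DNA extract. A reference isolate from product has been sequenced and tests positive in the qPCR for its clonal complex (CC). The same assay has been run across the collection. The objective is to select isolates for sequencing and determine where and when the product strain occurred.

These results arise from amplification of one marker, which near-identical relatives may lack, as happens with lmo1118 in CC9. A negative therefore cannot justify exclusion. We will assay negatives for other locally common CCs and exclude only unambiguous positives. Cycle threshold cutoffs will sit just above the early true-positive cluster, established with concentration-matched positive and negative controls. Isolates left unassigned, including those with intermediate signals, will be species-confirmed and sequenced with selected target positives. Genomic distance will determine matches. Loss rates are poorly known, so these genomes will also provide a local check.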